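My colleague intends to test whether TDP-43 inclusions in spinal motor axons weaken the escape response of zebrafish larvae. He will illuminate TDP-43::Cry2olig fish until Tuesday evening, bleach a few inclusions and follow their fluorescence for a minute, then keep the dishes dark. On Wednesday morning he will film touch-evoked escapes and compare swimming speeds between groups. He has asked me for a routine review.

Move the illumination so that it ends on Wednesday morning, just as filming begins. In C. elegans neurites, inclusions of this fusion appear immobile for six hours after lights-off and still disappear after about twelve. A minute of watching a bleached spot would give no warning of that. Prompt filming avoids the long wait, although it has not been shown to give better results.

The outcome varies from lab to lab, and the lifetime in fish is not established. He should count inclusions along a set length of intact axon at 0, 6, 12 and 24 hours and when filming would finish. Each count needs fresh larvae, unchanged settings and unlit siblings of the same age. The behavioral controls should be dark-reared fusion fish and illuminated Cry2olig-only fish.

Why the worm inclusions go is an open question. They might disassemble, or neurons might degrade or expel them. Falling counts would not distinguish these possibilities or show that the protein is soluble again, and the scheduling is the same for all three. He should film from lights-off and stop before his counts decline.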